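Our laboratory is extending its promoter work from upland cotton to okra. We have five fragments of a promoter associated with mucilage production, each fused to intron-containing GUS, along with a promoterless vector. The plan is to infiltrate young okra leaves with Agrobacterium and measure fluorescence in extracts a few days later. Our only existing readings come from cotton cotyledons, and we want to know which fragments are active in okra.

1. Put the full-length construct and promoterless vector into each of LBA4404, EHA105 and GV3101. Strain can shift the signal about tenfold, enough to hide weak fragments. LBA4404 is the starting choice for signal in cotton, but the evidence is narrow and it can fail almost completely in other species.

2. Infiltrate matched leaves at one density within OD600 0.8–1.0, starting with 0.01% Tween 20. Omit Silwet L-77 initially, because it can increase wound-responsive transcription along with expression.

3. Sample at least three plants per combination on days three, four and five, since timing may differ in okra. Subtract each strain's promoterless activity, in 4-MU per minute per milligram of protein, to remove background.

4. Measure a validated okra wound marker against a stable reference gene, calculating 2^(−ΔΔCt) relative to untreated leaves. The brightest strain may also disturb the tissue most.

5. Choose the strongest strain if detection is limiting, or a gentler one with adequate signal if stress would confuse the answer. EHA105 fills the latter role in cotton, but let the okra readings decide.

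6. Run all five fragments in that one strain, so that their activities are comparable.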